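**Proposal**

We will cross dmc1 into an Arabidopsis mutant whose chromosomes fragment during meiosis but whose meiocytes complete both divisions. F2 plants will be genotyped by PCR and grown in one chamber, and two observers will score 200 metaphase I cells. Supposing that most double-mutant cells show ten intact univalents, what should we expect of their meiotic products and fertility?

**Review**

This forecast would run from how cells look at one moment to what they can accomplish afterwards. Such forecasts tend to be generous, since an outward form can be maintained after something essential has failed. Drug-treated Leishmania parasites can keep membranes tight enough to exclude a death stain, for example, and still fail to repopulate a culture.

Your univalents offer similarly limited assurance. Sister cohesion can probably keep a broken chromatid looking continuous, so you might announce that DMC1 removal permits repair while the products still inherit fragments. In mnd1 dmc1, many first-division cells look sound, yet nearly all second-division cells are damaged. For your mutant this is a suspicion, and no correction factor can be borrowed.

Let the stage at which sisters separate decide, since meiosis I can conceal the damage. Add roughly 50 anaphase II or early telophase II cells per genotype, sampling several plants of wild type, each single mutant and the double. Verify that breaks form, and count seeds per silique. True rescue should give fragmentation near the dmc1 level and fertility approaching its low value. Abundant late fragments, with fewer seeds than dmc1, would indicate that repair remains defective.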